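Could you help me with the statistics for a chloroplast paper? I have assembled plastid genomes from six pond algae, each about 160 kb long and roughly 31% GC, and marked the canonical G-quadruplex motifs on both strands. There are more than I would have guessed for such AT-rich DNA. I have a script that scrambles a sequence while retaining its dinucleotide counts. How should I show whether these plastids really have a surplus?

Ordinarily you would scramble each complete genome, but that spreads out any G-rich stretches, which generate disproportionately many chance motifs, and so inflates the surplus. Instead, run your script on successive 1-kb pieces, reassemble them in their original order and recount identically. Do this about 1,000 times, and claim a surplus only if the scrambled totals rarely reach yours. Support for this width comes from bacteria, so check your plastids at 200 bp too, bearing in mind that such short pieces can swallow real signal.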